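A cargo tested against nothing inherits the effects of its carrier. Lipid-protein nanodisks, used to bring a signalling protein to mouse blood progenitors, can raise cell numbers even when empty. The reason is unknown. Unless loaded disks are compared with empty ones, that growth is wrongly assigned to the protein.

**Problem.**

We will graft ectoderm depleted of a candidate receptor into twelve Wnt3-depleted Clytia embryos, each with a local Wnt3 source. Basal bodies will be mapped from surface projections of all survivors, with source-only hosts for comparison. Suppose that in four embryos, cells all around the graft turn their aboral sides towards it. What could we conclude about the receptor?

**Answer.** The knockdown is cargo, the tissue is its carrier, and no embryo receives an empty carrier. In Clytia, poorly integrated tissue can by itself organise an aboral pole over long distances, probably through strain or altered adhesion. A radial pattern in a minority fits that artefact, so we couldn't conclude that the receptor suppresses aboral identity. Core polarity knockdowns, on sparse evidence, reverse only aboral neighbours, and don't do so near the Wnt3 source.

Include grafts lacking only the knockdown. Reconstruct uncompressed embryos from actin stacks and, before mapping polarity, separate out protrusions, rosettes and grafts girdled by elongated cells. A pole around flush knockdown grafts, absent from controls, may be real. Confirm it without surgery by injecting morpholino and tracer into one blastomere at about the 16-cell stage.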